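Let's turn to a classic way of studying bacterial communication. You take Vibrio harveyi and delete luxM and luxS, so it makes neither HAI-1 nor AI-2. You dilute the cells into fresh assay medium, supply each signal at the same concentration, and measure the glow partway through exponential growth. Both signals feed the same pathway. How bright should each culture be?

You might give each a fair share, but expect HAI-1 to yield about a thousandth of AI-2's light. The unfilled receptors keep the pathway repressing luminescence. Yet add HAI-1 to a little AI-2, and the glow can double. By morning, HAI-1 may look strong by itself, possibly because the cells have accumulated a third signal, CAI-1. So list every signal present when you measure, including homemade ones, and predict from experiments with that blend. Labs disagree on this, so check your own strain with early and late readings.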